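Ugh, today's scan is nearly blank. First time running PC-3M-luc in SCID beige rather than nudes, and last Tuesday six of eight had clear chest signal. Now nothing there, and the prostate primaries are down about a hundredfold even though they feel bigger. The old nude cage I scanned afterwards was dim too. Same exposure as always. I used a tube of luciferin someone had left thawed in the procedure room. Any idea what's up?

It's very probably degraded luciferin. Your nudes were dim too and the primaries are growing, which argues against the strain or tumour loss.

1. Make fresh D-luciferin at 15 mg/mL in DPBS and compare it with the suspect tube on PC-3M-luc cells. If only fresh is bright, you have your answer.
2. Rescan with 150 mg/kg intraperitoneally after your usual delay, typically 10 to 15 minutes. Tomorrow is fine.
3. If both wells are dim, check that the emission filter is open, binning and f-stop are unchanged, and the camera is cold, then call the facility. If both are bright, check the old tube's concentration and your dosing and timing.

Exclude today's readings, and keep your own single-use aliquots frozen in the dark.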